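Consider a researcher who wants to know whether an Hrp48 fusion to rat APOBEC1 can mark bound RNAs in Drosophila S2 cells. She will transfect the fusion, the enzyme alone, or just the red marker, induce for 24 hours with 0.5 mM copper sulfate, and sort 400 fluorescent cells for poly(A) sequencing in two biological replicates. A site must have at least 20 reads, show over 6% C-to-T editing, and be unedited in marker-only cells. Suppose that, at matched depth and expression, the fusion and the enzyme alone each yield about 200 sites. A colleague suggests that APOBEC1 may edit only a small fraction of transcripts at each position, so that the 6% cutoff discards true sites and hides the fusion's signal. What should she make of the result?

I'll picture a transcript during those 24 hours. Fusion protein accumulates, Hrp48 binds and releases the RNA, and the tethered APOBEC1 gets repeated chances to edit nearby cytidines. Edits persist until the RNA decays, so a brief sort won't erase them. The enzyme does work well below mammalian body temperature here, and fresh transcripts keep diluting the edited ones, so low editing fractions are plausible.

Could the cutoff therefore hide success? At 20 reads, passing takes two edited reads, and weak sites will certainly be missed. But the free enzyme faces the same cutoff and clears it about 200 times. If tethering substantially increased editing, I would expect it to push more sites over that line. The colleague's explanation needs nearly all the added editing to stay below 6%, which is possible but would still make a poor marker. Lowering the cutoff would also admit more errors and untargeted editing.

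I would conclude that the fusion shows no useful marking above enzyme-alone background under these conditions, and would not call these sites Hrp48 targets. She can check the existing reads for reproducible fusion-specific sites near Hrp48 motifs, though I expect little. This says nothing against Hrp48 binding RNA, and I would next try an ADAR catalytic-domain fusion.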